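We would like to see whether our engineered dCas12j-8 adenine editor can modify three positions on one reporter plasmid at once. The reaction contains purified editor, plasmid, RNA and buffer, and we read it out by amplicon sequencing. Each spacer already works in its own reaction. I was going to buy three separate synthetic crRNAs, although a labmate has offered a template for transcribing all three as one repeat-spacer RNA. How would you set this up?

Your reaction contains only purified components, so your plan to buy separate crRNAs is the right one. Cas12j uses its RuvC site to process arrays in vitro, and your editor has that site disabled. Nothing else in the tube is there to release the guides.

That argument can mislead people who are designing vectors for HEK293T cells, where engineered dead Cas12j-8 editors can work well from plain arrays without added tRNAs or ribozymes. How the guides become functional in cells is unknown, and you should not expect the same behaviour in buffer. Proceed in the ordinary way.

1. Order each crRNA with exactly the repeat and spacer boundaries that worked in your individual reactions. Resuspend them under RNase-free conditions and measure their concentrations.

2. Load the editor with each guide in a separate tube, using your established ratio, buffer and incubation. Separate loading prevents one RNA from taking more than its share of protein.

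3. Combine equal molar amounts of the three complexes and add the plasmid. Keep each complex in excess over its target.

4. Alongside the mixture, run each complex alone at the concentration it has in the mixture. Make up the total editor concentration with a complex carrying a non-targeting guide.

5. Include a reaction with only the non-targeting complex and another without editor. These reveal untargeted deamination and sequencing background.

6. Stop replicate reactions at the same times, clean up the DNA, and amplify with a polymerase that reads through inosine.

7. At each target adenine, subtract background and divide A-to-G conversion in the mixture by conversion with that guide alone.

Ratios near one mean that the complexes work together without much interference. To establish that individual plasmid molecules carry all three changes, use reads that span all three sites, and keep PCR cycles low to limit chimeras.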